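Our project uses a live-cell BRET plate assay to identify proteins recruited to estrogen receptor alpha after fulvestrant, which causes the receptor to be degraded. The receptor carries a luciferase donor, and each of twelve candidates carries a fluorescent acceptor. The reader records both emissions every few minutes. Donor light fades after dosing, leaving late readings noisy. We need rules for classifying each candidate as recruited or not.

The usual remedy is to put MG-132 in every well, but this changes the cells in which binding takes place. Proteasome inhibition can weaken a true association while donor brightness and a reference partner both improve. Matching the inhibitor across wells cannot restore a response that it suppresses.

We will therefore begin with inhibitor-free kinetics and select an early window in which recruitment is measurable and donor light remains adequate. Dim signals will be addressed with more cells or longer integration.

For each well, we will divide acceptor emission by donor emission and subtract the same ratio from donor-only wells. The primary endpoint is the difference in this value between fulvestrant and vehicle, both without inhibitor. Spare wells will repeat that pair with MG-132, which may help reveal certain partners.

No candidate will be classified as unrecruited from inhibited wells alone. It must first be reread with and without inhibitor on one plate. Support for this precaution is limited and comes from immunoprecipitation, so these paired wells will show whether it matters for our receptor.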